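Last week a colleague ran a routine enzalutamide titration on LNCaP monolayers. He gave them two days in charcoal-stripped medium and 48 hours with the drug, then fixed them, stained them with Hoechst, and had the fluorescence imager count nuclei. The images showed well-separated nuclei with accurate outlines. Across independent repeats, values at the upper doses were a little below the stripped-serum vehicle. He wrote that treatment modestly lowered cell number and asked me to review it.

Most people would start by dividing each treated value by the matching vehicle mean and plotting the result against dose. That is the right analysis for these plates.

The drug and culture conditions did give me a reason to check how the signal was produced. When androgen-deprived prostate monolayers receive enzalutamide or abiraterone acetate, alamarBlue fluorescence can climb even though DNA and ATP are steady or slightly lower. Each cell appears to reduce more dye, which a well without cells would never reveal. Had he used that assay, I would have asked for DNA measurements or counts.

He already has counts. A fixed nucleus is scored once, however much reducing activity its cell had, so that source of error is absent.

He should keep the stripped-serum vehicle as his reference, calculate 100 × treated count / vehicle count within each experiment, and show the mean and spread across repeats. His conclusion of modestly fewer cells than vehicle stands. He would need a dedicated assay only if he also wanted to claim that cells had died.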